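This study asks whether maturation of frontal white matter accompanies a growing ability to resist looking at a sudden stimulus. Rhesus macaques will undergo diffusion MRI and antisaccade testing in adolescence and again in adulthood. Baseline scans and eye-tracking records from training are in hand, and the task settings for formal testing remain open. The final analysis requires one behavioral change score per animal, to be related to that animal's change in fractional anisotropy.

We will base the change score on recovery time, obtained from a curve of accuracy against cue-to-saccade time. Overall percent correct mixes reflexive capture, rule lapses and response timing, so its correlation with white matter could merely reflect which animals learned to wait.

1. Animals will be trained to stable performance at each age to limit practice effects.
2. After about 1,000 ms of fixation, the spot will disappear, permitting movement even before the cue. The cue will flash for 100 ms. Gaps of 100 ms, occasionally 200 ms, will be randomly interleaved with zero-gap and overlap trials.
3. Processing time will be saccade onset minus cue onset. We will pilot for coverage of 0–300 ms, especially 70–170 ms, extending the range if accuracy is still rising. Each animal will supply several thousand trials per age, with fast guesses retained.
4. First saccades within 45° of the goal will count as correct, and those within 45° of the cue as errors. Other directions will be reported separately.
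5. For each animal and age, we will pool timing conditions, compute correct / (correct + errors) in sliding 30 ms bins, and fit the maximum of a sigmoid falling from 0.5 and a rising sigmoid.
6. Recovery time will be the rising curve's 75% crossing. Secondary scores will be capture, the mean of max(0, 0.5 − accuracy) over 70–170 ms, and lapse rate, one minus accuracy on each age's own plateau.
7. We will relate adult-minus-adolescent recovery time to the anisotropy change, bootstrapping trials for each score's uncertainty and treating animals as the independent units.

Published results are mixed, and this curve shape may not hold in our colony. Before opening the imaging data, we will check for a chance baseline, a well-sampled dip, agreement across animals and stability under other angular windows. Animals lacking enough fast trials will contribute only plateau estimates.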